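I would have taken the fastest Cas12a guide in clean buffer to be the best. According to my reading, it can be overtaken once unrelated DNA is present, probably because the enzyme lingers on near matches. The wider point is that bystanders can use up capacity that I had counted as mine.

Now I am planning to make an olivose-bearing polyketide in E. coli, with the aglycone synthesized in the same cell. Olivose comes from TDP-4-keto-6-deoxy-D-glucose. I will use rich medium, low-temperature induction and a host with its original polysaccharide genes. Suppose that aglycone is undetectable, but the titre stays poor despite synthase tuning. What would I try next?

I have bystanders too, and anything they take from a common stock reduces my portion. Host enzymes could divert my precursor much as decoys divert Cas12a, although here I can delete the competition. With desosamine macrolides, the sugar pathway can suppress overall output without any aglycone appearing, and nobody knows how. Olivose may behave differently, but I could be blaming the synthase unfairly.

Finding everything glycosylated does not mean that sugar engineering has nothing to offer, since with desosamine it can still give over tenfold more product. I will compare molar glycoside plus aglycone with the output of a matched strain lacking sugar genes. If mine is far lower, I will disable rmlC, wecDE and vioAB where present, keep rmlA and rmlB, and test in triplicate whether absolute glycoside titre rises.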